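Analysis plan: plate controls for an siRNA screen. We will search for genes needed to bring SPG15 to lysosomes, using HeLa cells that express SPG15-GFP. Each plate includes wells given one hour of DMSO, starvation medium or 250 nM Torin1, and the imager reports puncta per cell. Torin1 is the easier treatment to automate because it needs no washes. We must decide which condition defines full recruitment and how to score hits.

The usual approach treats Torin1 as convenient starvation, which would turn this screen's scale upside down. Within an hour, mTOR inhibitors push AP-5/SPG11/SPG15 below its fed level on lysosomes, while starvation raises it. Starvation releases mTORC1, but Torin1 traps it on the membrane, where it may exclude the complex. Screening in Torin1 would leave almost no signal for an siRNA to remove.

We will therefore proceed as follows.

1. We will screen under starvation, with non-targeting siRNA defining full recruitment and RagC knockdown defining the floor.
2. We will count puncta at one threshold, including cells with none.
3. We will score each well as (well mean − floor) / (starved control mean − floor) and retest the lowest scorers.
4. We will stain hits for mTOR and LAMP1. A knockdown that keeps mTORC1 on lysosomes during starvation might lower SPG15 indirectly, so it will be classified separately.

The size of the Torin1 decrease is not well quantified, so a pilot plate will measure it. Exclusion by mTORC1 will be reported as a hypothesis.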